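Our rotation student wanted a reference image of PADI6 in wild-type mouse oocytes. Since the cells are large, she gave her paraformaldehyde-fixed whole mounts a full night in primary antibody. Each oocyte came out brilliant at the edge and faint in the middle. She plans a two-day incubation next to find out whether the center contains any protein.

She should shorten the incubation. In these preparations, long waits can create a false PADI6 ring, even when the night is spent in buffer before staining. I recommend fixing fresh oocytes, permeabilizing and washing them, and immediately applying primary for one hour at room temperature, with secondary and mounting that day. Signal should then extend throughout the cytoplasm. Reports from other groups are mixed, so she should also leave a few cells in buffer overnight before the same short stain. If their edges become brighter relative to their centers, waiting is distorting the pattern.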